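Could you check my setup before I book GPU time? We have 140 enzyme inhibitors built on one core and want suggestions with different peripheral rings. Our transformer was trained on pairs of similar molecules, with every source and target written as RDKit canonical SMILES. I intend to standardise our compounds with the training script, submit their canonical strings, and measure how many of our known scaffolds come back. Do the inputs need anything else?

Your inputs are fine as planned. Putting the core at the start of the string is useful for models trained on randomised, aligned pairs, which seem to retain the opening and alter what follows. Yours saw only canonical strings, so reordered inputs would be unfamiliar and could lower recovery. Use the training script's canonicalisation and generate as usual. For each inhibitor, calculate the fraction of distinct known Bemis–Murcko scaffolds recovered, excluding its own from both counts. Average those fractions and give pooled recovery separately.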